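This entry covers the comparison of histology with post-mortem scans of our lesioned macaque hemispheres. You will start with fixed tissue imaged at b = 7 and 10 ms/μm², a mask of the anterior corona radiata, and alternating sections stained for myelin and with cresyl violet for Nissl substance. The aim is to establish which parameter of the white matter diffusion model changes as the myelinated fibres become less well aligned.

The usual approach is to regress the signal on myelin dispersion alone and match the slopes to model predictions. Here it names, with near certainty, extra-axonal signal taking the place of intra-axonal signal, because the slopes carry the effects of correlated tissue features. Including the other stain metrics recovers fibre orientation dispersion. Step 3 matters most.

1. **Register both stains to the MRI.** Extract myelin density, myelin dispersion, Nissl density and Nissl dispersion for each voxel, since you can adjust only for what you measure.

2. **Calculate each shell's spherical mean and anisotropy.** The mean, taken over directions, is the main thing separating the candidates. A fraction swap nudges it and dispersion does not.

3. **Fit every signal measure to all four metrics together.** Use y = a + β₁(myelin density) + β₂(myelin dispersion) + β₃(Nissl density) + β₄(Nissl dispersion). The unwanted mean shift may come from myelin density or from Nissl dispersion, and this fit handles both.

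4. **Match the β₂ slopes to the model's predicted changes.** Do not use β₄ as a stand-in, because Nissl dispersion maps to the fraction swap even after adjustment.

5. **Plot the measured pattern beside the winner's.** Probabilities are shared among the candidates offered, so a bad match can score almost 100%. Record such a pattern as unexplained.

6. **Compare any earlier single regression on exactly the same voxels.** A different winner, or slopes that move by more than their uncertainty, shows shared variance without telling you which metric contributed it. In that event, use the joint result if it passed step 5.

7. **If the fits agree, inspect the spherical mean.** Unstained features or badly measured stains can bias both fits alike. Assign any leftover mean shift to something other than dispersion, and enter the result in the project record as provisional.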